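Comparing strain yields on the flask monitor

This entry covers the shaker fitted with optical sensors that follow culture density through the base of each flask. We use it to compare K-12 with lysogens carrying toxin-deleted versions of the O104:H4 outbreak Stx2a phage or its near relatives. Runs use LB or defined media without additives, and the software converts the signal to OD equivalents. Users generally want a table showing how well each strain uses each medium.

Inspect the entire trace and measure phage copies per chromosome before treating low yield as poor nutrient use. In LB, K-12 carrying these phages in their intact form can grow normally, then collapse early in stationary phase to about 10-30% of the parent's final density, apparently through spontaneous induction.

1. Confirm the phage's identity, run a pilot and assay uninduced release. Toxin-deleted derivatives probably crash but remain untested, and flask aeration may change the outcome. Other Stx2a phages differ, and 933W lysogens may release nothing detectable.

2. Log 24 hours and report doubling time, peak, final density and 1 − final/peak. An endpoint cannot distinguish cells that lysed from cells that never grew.

3. Run qPCR on the exponential starter and final whole culture in every medium, because induction varies with medium. Calculate ΔCt = Ct(phage) − Ct(reference), then the fold increase, 2^(starter ΔCt − final ΔCt). A large rise with falling density supports induction.

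4. Assess metabolism in minimal media. Defects that do not track copy increases suggest a separate cost.

5. Plate across the decline and test survivors by colony PCR, to check cell death and prophage retention.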